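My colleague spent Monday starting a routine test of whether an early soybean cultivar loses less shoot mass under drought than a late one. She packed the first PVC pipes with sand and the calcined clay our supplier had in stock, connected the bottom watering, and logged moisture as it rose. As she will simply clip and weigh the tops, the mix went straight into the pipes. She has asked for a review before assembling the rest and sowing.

She should empty those pipes and refill them inside polyethylene sleeves. Clipping only the tops does not make sleeves optional, since soybean grown against bare PVC can end up dwarfed, with shallow roots. Her well-watered baseline could thus be impaired. Borders need sleeves too, as small plants give less shade. Nobody has established why this happens, and it is known from only one system. Replicated sleeved and bare pipes, scored for shoot mass and root depth, would show whether it applies to hers.

Her moisture log also leaves the clay unproven. A product that conducts water well may still produce necrotic leaves and kill plants, so she must first see soybean reach maturity in it.

For the rebuild, she should combine granitic sand and approved clay at 60:40 by volume. Each capped base, 10 cm across and 40–60 cm high, takes 5 cm of gravel at the inlet and then mix, with a sight tube and reservoir-fed float valve attached. Over it go 36-µm nylon mesh and a 50-cm rooting pipe. She should insert the sleeve, keep its foot open for contact between mix and mesh, and fill while tapping.

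With water held 2 cm under the mesh, she should saturate from the top and allow about four days for readings to settle. She can then sow, cover until emergence, and add 1 cm of gravel. Once plants are established, she should lower the drought tables, guided by a graph of moisture against height above the water. A 30-cm drop should roughly halve shoot mass.

Water use is the reservoir's fall times its cross-sectional area, ignoring about four days after each change. Profiles should hold steady, and losses should nearly cease after clipping. Finally, she should check root depth in a few controls. Stunting calls for examining sleeves and clay, then surface dryness, which shorter pipes may relieve.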